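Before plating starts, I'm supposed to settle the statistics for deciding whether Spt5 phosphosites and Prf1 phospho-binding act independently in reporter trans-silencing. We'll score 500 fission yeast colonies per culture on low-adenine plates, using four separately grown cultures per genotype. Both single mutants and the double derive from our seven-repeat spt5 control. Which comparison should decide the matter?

Treating colonies as independent replicates would be the standard objection, but I have separate cultures to use as the unit.

My difficulty is that the baseline is itself a mutant. An interaction test describes two changes in whatever background carries them, and a background with less buffering can magnify their joint effect while leaving the baseline untouched.

Our control has seven repeats where nature has eighteen. On that scaffold I should expect around three quarters of double-mutant colonies to be silenced, although the native-length pair behaves epistatically. Any sensible test would find synergy, and I'd mistake it for separate pathways.

No comparison within these four strains can decide it. Array length is a third mutation, even though the short control shows no silencing and phosphosite loss alone gives a few percent at either length. I'll request a synthesised, fully substituted eighteen-repeat allele at the endogenous locus and expand to eight genotypes. At each length, I'll compare the double with a + b − ab for independence and max(a, b) for epistasis, where a and b are the single-mutant frequencies. These may be close, so I'll report uncertainty across cultures. The eighteen-repeat comparison will govern the assignment.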